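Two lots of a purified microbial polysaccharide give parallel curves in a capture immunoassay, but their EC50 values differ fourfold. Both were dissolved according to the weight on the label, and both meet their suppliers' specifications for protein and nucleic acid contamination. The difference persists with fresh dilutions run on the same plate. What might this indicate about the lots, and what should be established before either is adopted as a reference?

The lots most likely differ in the amount of recognizable antigen per labeled milligram, either because one contains less polysaccharide or because its chains carry fewer epitopes. Parallel curves are consistent with both, and do not show which lot is right. Protein and nucleic acid specifications address neither.

I would establish the following, in order:

1. Measure the actual polysaccharide concentration. Check whether each label means dry polysaccharide or total solids, then assay both stocks by phenol-sulfuric acid or a method suited to the polymer, such as uronic acid, phosphorus or sialic acid. Water and counterions alone rarely explain fourfold, but excipients, fill errors or incomplete dissolution can. Allow overnight hydration with gentle mixing at 4 °C, and replot against measured content. If the curves converge, correct the assigned concentrations.
2. Compare identity and substitution. O-acetyl and other labile groups vary with strain, culture and purification, and can create or mask epitopes. Proton NMR is the most informative check and can reveal contaminating carbohydrate that inflates a sugar assay. For a quick test, treat both lots with 0.1 M NaOH for one to two hours at room temperature, neutralize, and rerun beside untreated portions. Convergence suggests O-acetylation, although alkali also cleaves some polymers.
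3. Compare molecular size by size-exclusion chromatography. Short chains can be captured yet offer few sites for the detector. A gap that shrinks in a competitive assay also points toward size or valency.

Choose the lot that best resembles the material you will measure and dilutes in parallel with real samples in their matrix, even if it has the higher EC50. Confirm vial-to-vial consistency and storage stability, then assign its value over at least three independent runs against a recognized standard, if one exists.

Otherwise, designate the better characterized lot as your primary reference in arbitrary units and freeze single-use aliquots. If the lots differ structurally, any conversion factor will apply only to that antibody pair and assay format.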